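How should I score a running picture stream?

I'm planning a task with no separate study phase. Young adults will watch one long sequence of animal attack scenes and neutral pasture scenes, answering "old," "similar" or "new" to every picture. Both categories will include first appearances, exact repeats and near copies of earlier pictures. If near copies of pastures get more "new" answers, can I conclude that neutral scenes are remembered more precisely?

Best answer: That alone wouldn't justify it. When young adults study scenes and take a test straight afterwards, a score built on "new" puts neutral scenes ahead, while one built on "similar" puts emotional scenes ahead. If that carries over to streams, your other button would tell the opposite story.

For each viewer and category, compute P(new | near copy) − P(new | repeat) and P(similar | near copy) − P(similar | first appearance), where P is the proportion of that picture type given that answer. Report both, and proceed if their rankings match. Otherwise, say that the ranking depends on scoring.

Comment: Does anyone know why they'd go in opposite directions?

Reply: The cause hasn't been pinned down. "New" might combine spotting a change with forgetting the original. Or emotional near copies might simply feel more familiar, drawing "similar" answers without better memory for detail. You therefore can't choose a score on theory. If yours split, hold off on a winner and first try asking new viewers to choose between each original and its near copy.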